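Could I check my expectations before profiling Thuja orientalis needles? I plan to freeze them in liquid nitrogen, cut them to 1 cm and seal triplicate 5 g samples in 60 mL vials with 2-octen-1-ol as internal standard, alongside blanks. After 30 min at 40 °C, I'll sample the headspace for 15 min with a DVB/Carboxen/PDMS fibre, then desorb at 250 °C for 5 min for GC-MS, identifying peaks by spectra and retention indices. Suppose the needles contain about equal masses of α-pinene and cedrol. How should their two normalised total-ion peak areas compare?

It helps to follow each molecule from needle to fibre. Freezing and cutting open some resin cavities, and α-pinene starts escaping as the pieces thaw. A long wait before capping could cost you some, but sealing them cold should keep that loss modest, since much of the resin remains inside the 1 cm pieces.

During the 30 minutes at 40 °C, the two compounds part company. α-Pinene, a small hydrocarbon boiling near 156 °C, readily fills the headspace. Cedrol, a sesquiterpene alcohol with a vapour pressure roughly a thousandfold lower or more, stays almost entirely in the resin and cuticular wax. When the fibre arrives, pinene is plentiful around it, whereas the little airborne cedrol must be replenished slowly from the tissue. After 15 minutes, cedrol is unlikely to be near equilibrium with the coating.

Could the fibre make up the difference? It holds cedrol more strongly, and pinene from 5 g of needles may approach saturation of the coating, both of which narrow the gap. But equal areas would require these effects to cancel orders of magnitude in supply, and the fibre cannot retain cedrol that has not reached it. Desorption at 250 °C should release most of both, and their total-ion responses per unit mass are too similar to compensate.

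Expect α-pinene to give much the larger peak, roughly tenfold or more, with cedrol small and possibly overlooked despite being equally abundant. Dividing by total area or by 2-octen-1-ol leaves that ratio unchanged. Your method will give a useful headspace profile, but for needle content, solvent-extract ground tissue and calibrate with authentic α-pinene and cedrol.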